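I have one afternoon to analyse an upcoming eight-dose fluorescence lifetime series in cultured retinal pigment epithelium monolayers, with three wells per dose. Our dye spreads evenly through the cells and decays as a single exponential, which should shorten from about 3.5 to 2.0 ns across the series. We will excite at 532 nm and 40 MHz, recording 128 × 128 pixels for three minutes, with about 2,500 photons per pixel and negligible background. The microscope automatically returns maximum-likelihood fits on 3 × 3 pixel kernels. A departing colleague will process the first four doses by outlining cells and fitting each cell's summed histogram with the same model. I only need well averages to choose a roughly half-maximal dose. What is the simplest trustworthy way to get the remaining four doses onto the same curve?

My first inclination is to use the automatic fits, but the analysis would then change halfway along the curve, where an offset could shift the half-maximal dose. So I need to consider whether the two methods could really disagree.

Low counts can bias lifetime fits. Here, though, each kernel holds about 9 × 2,500 = 22,500 photons, giving an ideal relative precision of 1/√22,500, or about 0.7%. Maximum-likelihood bias should be much smaller still, and trivial beside a change from 3.5 to 2.0 ns.

Fitting a summed histogram also weights bright regions more heavily than averaging local lifetimes does. That would matter if compartments differed in brightness and lifetime, but this dye is evenly distributed and single-exponential, so both methods estimate the same quantity.

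Pigment gives me pause, because melanin and lipofuscin can fluoresce under 532 nm excitation. Yet an appreciable contribution would contradict the negligible background and single-exponential decay. Nor should outlining matter much in a monolayer, where cells fill the field.

Could fluorescence carry over between pulses? The interval is 1/(40 MHz) = 25 ns, so even the slowest decay falls to exp(−25/3.5), or about 0.08%, before the next pulse. That is too little to matter. Neighbouring kernels may share photons, but this does not bias their mean, and the replicates are wells.

I would therefore average the microscope's automatic lifetimes within each remaining well, plot those means alongside your colleague's well averages, and fit one dose-response curve with three replicates per dose. Choose the dose nearest its midpoint, around (3.5 + 2.0)/2 = 2.75 ns if those prove to be the plateaus. I am confident that any difference between the methods will be too small to affect that choice, so no further outlining or refitting is needed.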